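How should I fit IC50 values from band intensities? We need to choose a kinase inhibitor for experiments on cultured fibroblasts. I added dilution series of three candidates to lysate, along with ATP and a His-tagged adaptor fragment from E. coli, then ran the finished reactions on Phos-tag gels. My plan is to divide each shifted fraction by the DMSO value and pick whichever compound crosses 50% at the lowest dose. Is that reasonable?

Best answer: Measure the fragment's starting shift and subtract it before fitting anything. Even a noncatalytic protein may leave E. coli carrying phosphate. No inhibitor can prevent what has already happened, so that signal would resemble resistant activity. Your curves would cross 50% at too high a dose, or never cross it.

It is unclear how many preparations are affected. Test yours by running it with and without phosphatase on Phos-tag and conventional gels. If a slow band is unique to Phos-tag and sensitive to the enzyme, dephosphorylate the stock with untagged alkaline phosphatase, assuming your kinase needs no priming. Remove the phosphatase by Ni-NTA repurification, dialyze into assay buffer with no phosphate or EDTA, and see what shift survives.

Repeat all three series with that stock, including no-lysate and instantly quenched reactions. Taking f as shifted/total, fit this quantity against dose:

Percent activity = 100 × [f(dose) − f(zero)]/[f(DMSO) − f(zero)].

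Keep the DMSO reaction in its linear range. These will be apparent potencies in lysate, where several enzymes may contribute.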